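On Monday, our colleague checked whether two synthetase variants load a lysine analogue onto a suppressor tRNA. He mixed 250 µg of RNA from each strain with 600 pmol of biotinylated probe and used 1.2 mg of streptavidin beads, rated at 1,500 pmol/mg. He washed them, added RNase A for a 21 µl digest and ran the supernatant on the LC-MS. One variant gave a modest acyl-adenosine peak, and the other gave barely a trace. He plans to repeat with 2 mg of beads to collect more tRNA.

The repeat should use fewer beads. His pellet could already bind 1,800 pmol, three times the probe present, so enlarging it will collect little more. When RNase works on the beads in so little liquid, even a twofold surplus can remove most of the signal. Impaired cleavage is suspected, although the beads may also retain product. Correcting for supernatant volume does not undo the loss.

He should multiply his 600 pmol by 1.25 and divide by 1,500 pmol/mg, which gives 0.5 mg. That figure is provisional, since the effect has not been widely checked with different beads or tRNAs. Using a single preparation from the stronger variant, he can run 0.25, 0.5 and 1 mg three times each and settle on the lightest pellet whose signal is near the top.

Should the weaker variant remain hard to see, he should move to 500 µg of RNA for both strains. Bead mass must also match, or a recovery difference could pass for a charging difference. Until then, Monday's trace is no reason to call that variant inactive.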